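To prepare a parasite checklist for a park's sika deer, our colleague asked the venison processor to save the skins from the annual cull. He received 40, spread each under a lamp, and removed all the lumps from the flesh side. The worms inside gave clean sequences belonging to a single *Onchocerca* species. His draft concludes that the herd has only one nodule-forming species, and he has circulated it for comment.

The identification supports adding that species to the checklist, but the word "only" should go. Skinning can sort parasites before anyone examines them. In red deer, *O. jakutensis* nodules cling to the skin, whereas *O. flexuosa* nodules generally remain in the back-muscle fascia. Skins can therefore yield one species from animals that carry two, however good the sequencing. The evidence for this is limited even in red deer, and sika may behave differently, so he needs to check directly.

At the next cull, he should select animals without regard to lumps and give each skin and carcass the same number. Before trimming, he should search the inner skin, the exposed fascia from shoulder blades to sacrum, and the thighs. Each nodule needs a record of its surface and body region, followed by identification using morphology and nd5 or cox1. A table of species against surface will show whether this processor's skinning separates them.

Meanwhile, the draft should say that one species was confirmed on skins and that the carcass fascia was unexamined.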